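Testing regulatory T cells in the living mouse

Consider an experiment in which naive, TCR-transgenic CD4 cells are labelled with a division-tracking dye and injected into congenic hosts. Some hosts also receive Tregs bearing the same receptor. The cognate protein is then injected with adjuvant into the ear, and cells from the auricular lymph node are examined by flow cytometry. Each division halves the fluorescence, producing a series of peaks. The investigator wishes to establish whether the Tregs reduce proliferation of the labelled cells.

A lymph node is an open compartment. Responders normally divide and then depart, but antigen-specific Tregs appear to delay their departure as well as restrain their division. A single harvest, even on day 3, can therefore show more responders and greater dye dilution in the suppressed animals. The essential precaution is to follow several organs over consecutive days.

Begin with a pilot lacking Tregs. Starting from days 3, 4 and 5, adjust the window until it includes the first divisions, arrival in the spleen and the decline in node numbers. In the main experiment, allow at least three to five mice per group for each day. Collect the auricular node, spleen, a non-draining node and, if feasible, the ear. Determine absolute responder numbers, leaving transferred Tregs out of the gate.

Next, examine the dye profiles by organ and day. The expansion index is ΣNᵢ/Σ(Nᵢ/2ⁱ), with Nᵢ cells in generation i and undivided cells as generation zero. It describes only the cells recovered and cannot correct for emigration. Omit it where divided or undivided cells are too rare to fit. Resolution ends by roughly nine divisions, so late samples may understate suppression.

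Low counts can have other causes. Assess death with Annexin V and a viability stain, and in Th1 responses measure CXCR3, since impaired homing can reduce numbers in the ear.

Interpret the organs as a set. Extra divided cells in the node, with fewer in spleen and ear, suggest retention. Node counts that climb while those of controls fall suggest delayed exit. Less dilution, lower counts across sites and unchanged apoptosis together support reduced proliferation.

The evidence for retention is narrow and indirect, and timing and effect size may differ with adjuvant. To test the interpretation, treat additional mice of both groups with the egress blocker FTY720 daily from just before immunization. Once divided responders are confirmed to be nearly absent from the spleen, a persisting proliferation deficit cannot readily be explained by egress.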